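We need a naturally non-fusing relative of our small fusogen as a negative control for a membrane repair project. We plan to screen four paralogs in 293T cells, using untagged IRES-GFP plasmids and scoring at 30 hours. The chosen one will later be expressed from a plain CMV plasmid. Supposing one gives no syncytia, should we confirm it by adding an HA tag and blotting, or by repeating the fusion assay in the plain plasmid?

You would be certifying an absence of activity in one construct and relying on it in another. A blank means only that the activity fell below detection in that setting, and a slight activity can cross that line when the setting changes.

The difference between your settings is the IRES-GFP cassette. With it, a weak fusogen can look wholly inactive, even though it carries no tag and the cells fluoresce well. The reason isn't known. Your screen would favour just such a paralog, which could then begin fusing cells in the experiments where you assume it cannot.

A blot would not expose that, since a band says nothing about fusion. A missing band would be no clearer, because even a short tag can leave these proteins undetectable.

So take the second route. Put the untagged paralog alone on its transcript and make your call there, in the cells you will use for the project as well as 293T. Include empty vector and your working fusogen in each line, with GFP in parallel wells. Stain nuclei and F-actin at 18 and 48 hours. Accept the paralog only if it stays at background where the positive control works, and turn to tagged expression checks after that.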